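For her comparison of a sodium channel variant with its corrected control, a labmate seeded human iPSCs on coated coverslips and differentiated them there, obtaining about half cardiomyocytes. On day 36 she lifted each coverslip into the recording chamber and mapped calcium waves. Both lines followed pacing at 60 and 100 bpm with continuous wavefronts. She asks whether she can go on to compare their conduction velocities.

She can proceed as planned. Age at transfer becomes a concern when unpurified cardiomyocytes are dissociated after about day 20 and must rebuild a sheet, because they may reconnect poorly and conduct slowly whatever their genotype. Her cells were recorded on the coverslips where they differentiated. Moving an intact coverslip on day 36 leaves their connections in place, so that problem does not arise and her schedule needs no change. She should calculate velocity at the same pacing rate in both lines and compare them across independent differentiations in the usual way.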